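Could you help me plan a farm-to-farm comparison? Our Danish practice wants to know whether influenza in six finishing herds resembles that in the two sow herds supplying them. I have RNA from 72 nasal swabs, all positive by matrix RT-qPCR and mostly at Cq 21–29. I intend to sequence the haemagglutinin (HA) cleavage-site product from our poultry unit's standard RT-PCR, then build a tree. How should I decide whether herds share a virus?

Your swabs come from pigs, but your primers come from poultry work. Universal HA primers validated mainly on birds can miss most European swine swabs, even strong ones, probably through mismatches. Whole herds could be absent from your tree.

Align recent regional sequences separately for avian-like H1, human-like H1, pandemic H1 and H3. For each, design a pair spanning 180–230 bases across the cleavage site, with little degeneracy and closely matched 3′ ends. Pool them at 0.2 µM per primer in a one-step RT-PCR, running 45 cycles with annealing at 55°C. Gel-purify, sequence and compare with lineage references.

Budget on eventually reading about nine in ten swabs below Cq 30, and few above. That estimate has thin support, so pilot every lineage first.

Then compare herds within each lineage. Different lineages argue against a direct link between the sampled viruses, although you may have missed others in the herd. Matching fragments only make a link possible, so obtain longer sequences before suggesting a source. Record untyped herds as unknown.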